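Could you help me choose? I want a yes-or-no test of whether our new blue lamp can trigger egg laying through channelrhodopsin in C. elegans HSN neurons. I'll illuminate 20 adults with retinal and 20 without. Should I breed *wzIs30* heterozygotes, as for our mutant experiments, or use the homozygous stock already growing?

A ready-made strain can have defects that get blamed on whatever you are testing, and this one does. Some homozygotes develop abnormal HSNs. Because a mutant may suffer more than its control, gene comparisons need heterozygous daughters of transgenic males and nontransgenic hermaphrodites, with morphology checked in every genotype.

To mislead you, however, the damage would have to change your answer. A few affected worms may well be on your plates, but they can neither hide the response of the rest nor create a retinal-dependent one. Use the homozygous stock. Give half the worms retinal for 24 hours, count eggs during 60 seconds of light, and accept the lamp if that group clearly lays more.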